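Anyone tracing metabolism would assume that if a labelled precursor boosts a product, the product will carry the label. Yet in mice whose usual pathway is blocked, labelled nicotinic acid raises the coenzyme NAD+ and the increase is unlabelled, probably because an enzyme exchanges the marked ring along the way. Counting label asks for two things, a response and a surviving tag, and so misses a response that comes alone.

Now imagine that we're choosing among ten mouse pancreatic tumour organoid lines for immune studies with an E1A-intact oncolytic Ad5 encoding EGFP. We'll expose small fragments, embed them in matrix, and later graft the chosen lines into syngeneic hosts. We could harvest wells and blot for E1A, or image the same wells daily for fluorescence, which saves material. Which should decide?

Notice that imaging also asks for two things. The virus has to get in, which is our rise in NAD+, and the cell has to make plenty of reporter, which is our surviving tag. Nothing is being exchanged here, but the error runs the same way. We would find too few infected lines and might throw out good ones.

We know that a conventional mouse tumour line can show no EGFP, hexon or killing and still express E1A, raise MHC I and CD80, and respond to treatment in mice. For organoids that is only a suspicion, and the blot will test it. So give 0, 10, 100 and 1,000 PFU per cell, and harvest at 24 and 48 hours. Include permissive human cells, and a sample washed straight away to reveal carryover. Then keep every line with newly made E1A, however dark it looks.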